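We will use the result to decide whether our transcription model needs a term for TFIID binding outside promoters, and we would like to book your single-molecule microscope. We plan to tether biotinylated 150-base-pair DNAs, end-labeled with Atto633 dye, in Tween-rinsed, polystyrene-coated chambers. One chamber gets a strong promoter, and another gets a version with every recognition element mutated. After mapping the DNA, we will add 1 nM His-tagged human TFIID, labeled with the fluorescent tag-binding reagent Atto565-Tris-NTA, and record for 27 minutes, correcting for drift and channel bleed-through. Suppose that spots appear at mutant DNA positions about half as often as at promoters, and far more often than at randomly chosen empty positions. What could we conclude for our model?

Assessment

Half the promoter frequency would be a lot of binding for DNA with no recognition elements. Is DNA really what holds TFIID there? A mutant position contains a duplex, but also an anchor and an Atto633 molecule, so its excess over empty surface could belong to any of them.

Could the spots be optical artifacts? Bleed-through and drift are corrected, and chance overlaps should occur equally at random positions, so I can dismiss that. What about the surface? General sticking to polystyrene is counted at the empty positions too. The anchor protein usually far outnumbers the tethered DNAs, so attraction to it should also raise that background, which is low.

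The dye is harder to dismiss. Atto633 is positively charged and fairly hydrophobic, while TFIID is a complex of over a megadalton with many potential sticky patches. Tween masks the polystyrene, but need not cover a dye held out in solution. Every mapped DNA therefore offers a possible binding site that empty positions lack. If the dye attracted one event for every event at the promoter sequence, promoters would score two, mutants one and empty positions almost none. That reproduces the whole result without any binding to ordinary DNA.

Would true DNA binding settle the matter? TFIID does have nonspecific affinity for DNA, so some is plausible. However, each short fragment also presents an end, which chromosomes rarely do, and binding there would not justify a term that scales with genome length.

I would conclude that the recognition elements increase recruitment, but would not add the term on this evidence. I am confident the result is ambiguous, though unsure how much the dye contributes. Before deciding, record binding to unlabeled DNAs and locate them afterward with a stain, and include a longer mutant fragment in that run. Binding that persists without Atto633 and grows with length would earn its place in the model.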